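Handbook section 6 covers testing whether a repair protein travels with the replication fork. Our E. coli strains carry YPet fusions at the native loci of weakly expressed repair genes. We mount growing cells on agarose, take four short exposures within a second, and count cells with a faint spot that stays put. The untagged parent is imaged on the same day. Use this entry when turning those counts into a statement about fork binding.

Unfused fluorescent protein at low copy can give apparently immobile spots in roughly 30% of cells, even when untagged cells score under 1%. Laboratories differ on this, so measure it here.

1. For each promoter, delete the target's coding sequence, leaving YPet under the same transcription and translation signals. Compare brightness and growth. This strain supplies your background, because the parent reveals only autofluorescence and noise.
2. Score stable and transient spots separately in independent experiments. Subtract the YPet-only stable fraction, b, from the fusion's, f. A few percentage points can be replicate scatter. Assuming independence, (f − b)/(1 − b) estimates the fraction with specific foci.
3. Image washed stationary-phase cells in salts, confirming that they are not growing, because a fork-associated excess should disappear.
4. Image tagged DnaX or HolD (three or four copies) and HolA (one copy) to learn how few molecules you can detect.
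5. Claim fork association only if the fusion exceeds both the YPet-only and non-replicating controls. Midcell and quarter-cell positions cannot substitute, since background spots fall there too.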